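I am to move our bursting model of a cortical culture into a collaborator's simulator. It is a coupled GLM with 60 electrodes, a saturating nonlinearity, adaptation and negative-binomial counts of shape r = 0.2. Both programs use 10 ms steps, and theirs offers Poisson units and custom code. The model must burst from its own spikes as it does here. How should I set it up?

Resampling could distort the filters, but the time steps match, so none is needed.

What could change is the randomness inside a feedback loop with a ceiling. When activity holds itself near a limit, upward fluctuations add little, while downward ones can break the loop. Quieter noise can therefore make the active state last.

Here that state is the burst. Variance is λ + λ²/r, so the excess falls mostly at high mean counts. At λ = 1, our sampler leaves 70% of bins empty, against 37% for Poisson. Stock units would probably deprive my collaborator of the silent runs that collapse bursts.

So overdispersion seems mainly to end bursts, rather than start them. With our parameters, Poisson should give frequent, prolonged bursts, while refitting under Poisson tends to give very few. I'll export the distribution too: draw g from Gamma(shape 0.2, scale 5), independently for each electrode and bin, then sample Poisson(gλ). Then I'll compare free-running durations, sizes and intervals in both programs.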